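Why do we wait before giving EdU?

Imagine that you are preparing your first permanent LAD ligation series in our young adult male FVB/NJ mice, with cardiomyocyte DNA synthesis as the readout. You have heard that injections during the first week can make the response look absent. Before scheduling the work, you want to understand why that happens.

EdU marks only DNA made shortly after a dose, so early injections miss later synthesis. Labeling in this model peaks around days 12–15, although the biological reason for that delay is unknown.

1. Wait until day 12, because week one yields roughly a tenth of peak labeling or less.
2. Inject 200 µg intraperitoneally daily through day 15 and harvest on day 17, to capture the peak.
3. Since only about 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei will label, count each zone separately across several sections.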